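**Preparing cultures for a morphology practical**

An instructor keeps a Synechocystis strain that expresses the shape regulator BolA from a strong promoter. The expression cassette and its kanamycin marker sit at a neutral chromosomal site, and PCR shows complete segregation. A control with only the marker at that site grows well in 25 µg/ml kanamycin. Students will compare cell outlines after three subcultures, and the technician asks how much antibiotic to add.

Replicating plasmids vary in copy number, so stronger selection can favor cells with more copies and more of a harmful protein. That probably explains why some plasmid-borne overexpressors sustain only about a tenth of the control dose and need titrating over repeated subcultures. This cassette, however, is chromosomal and fully segregated. Every chromosome already carries it, and there is no plasmid for kanamycin to enrich. Add the usual 25 µg/ml to both cultures, passage them normally, and confirm elevated BolA by immunoblot before the class compares shapes.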